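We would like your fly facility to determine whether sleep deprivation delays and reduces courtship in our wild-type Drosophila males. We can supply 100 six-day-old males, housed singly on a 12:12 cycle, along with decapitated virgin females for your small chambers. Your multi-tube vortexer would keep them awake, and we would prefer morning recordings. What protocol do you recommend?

Your request leaves open how long the disturbance lasts and when its outcome is measured. Both can decide whether a rhythmic behaviour changes, and any disturbance brings stress of its own. Here, a default overnight run could miss the effect, while simply vortexing longer could leave you blaming sleep for mechanical harm.

With lights-on at ZT0, shaking over ZT12-ZT0 hardly alters courtship, possibly owing to dawn arousal, though this is untested. ZT16-ZT4 reduces it, and sixteen hours reduce it severely.

We suggest a pilot with three groups of 24. One stays undisturbed, one is shaken over ZT12-ZT4 at 15 seconds per minute, and one over ZT20-ZT4 at 30 seconds per minute. All get ten-minute assays at ZT4.5. Since the shaken groups share their total agitation and end time, poorer courtship after sixteen hours would implicate prolonged sleep loss.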